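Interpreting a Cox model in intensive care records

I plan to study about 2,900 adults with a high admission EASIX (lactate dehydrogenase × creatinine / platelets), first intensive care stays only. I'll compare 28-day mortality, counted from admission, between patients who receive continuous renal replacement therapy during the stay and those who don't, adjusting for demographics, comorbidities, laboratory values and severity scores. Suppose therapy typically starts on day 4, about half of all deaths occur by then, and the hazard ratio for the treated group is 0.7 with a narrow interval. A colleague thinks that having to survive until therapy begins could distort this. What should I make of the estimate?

Let's draw a line from admission to day 28 and mark day 4. At each death, the Cox model compares the person who died with everyone still at risk, using the labels we supplied. Our label, "treated during the stay", uses information from the future. Anyone who starts on day 4 is guaranteed to have survived until then, and we credit those days to therapy. Anyone who dies before they can start counts as untreated.

Now let's see what a useless therapy would give. For a rough illustration, we take 1,000 patients with 300 deaths, 150 of them before day 4. We then treat 200 of the 850 survivors at random. About 35 of them die, or 18%. The untreated group collects the 150 early deaths plus 115 later ones, making 265 of 800, or 33%. We have produced a hazard ratio near 0.5 from nothing. Real start times vary, which may soften this, but the bias is easily large enough to give 0.7. Adjusting for admission values cannot repair misallocated time, and the narrow interval only tells us that the biased number is precise.

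We also have to ask who gets treated. Patients who deteriorate are more likely to start, which makes therapy look harmful, while those with treatment limitations may be denied it, which makes it look helpful. Admission scores capture neither well, so we cannot assume these effects cancel the timing bias.

Our colleague is right, and we shouldn't read 0.7 as evidence of benefit. We should refit with therapy as a time-varying exposure, counting everyone as untreated until they start, and check with a day-4 landmark analysis of survivors classified by treatment received by then. We should expect the ratio to move towards 1, quite possibly above it. A causal claim would also need daily severity and treatment limitations handled, ideally by emulating a trial of starting strategies.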